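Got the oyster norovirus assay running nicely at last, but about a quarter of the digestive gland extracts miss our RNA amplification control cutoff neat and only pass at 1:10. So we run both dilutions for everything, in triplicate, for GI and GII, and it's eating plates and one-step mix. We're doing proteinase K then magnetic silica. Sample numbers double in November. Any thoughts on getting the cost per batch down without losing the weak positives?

I'd stop running 1:10 on everything and try an inhibitor-tolerant one-step mix to reduce the number that need it. Run neat with the RNA control, then dilute only the failures. With a quarter failing, that takes you from 12 target wells per sample to an average of 7.5. You lose little, since weak positives in uninhibited extracts are best detected neat.

For the mix, compare your current one with TaqMan Fast Virus 1-Step or UltraPlex 1-Step ToughMix on about ten stored failing extracts and a few weak positives. Use 5 µL of RNA and judge on control delay, detection rate and cost per reportable result. A dearer mix can pay for itself by removing repeats.

Next, duplex GI and GII, which brings you below four target wells per sample even at today's failure rate. Check around 20 replicates near the detection limit against singleplex, including weak GI alongside strong GII and the reverse. Keep the GI and GII control RNA spikes in separate wells from the unspiked sample. If you report under ISO 15216 accreditation, check what validation these changes require.

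For extracts that still fail, try a Zymo OneStep inhibitor removal column, checking recovery with your process control, or a 1:3 or 1:5 dilution before going to 1:10. It is also worth removing all residual wash buffer from the beads and avoiding bead carryover, since both are cheap to fix. A negative from an inhibited well remains invalid, and a diluted negative needs its higher detection limit reported.

I'd keep the triplicates and template volume, because those are what catch the weak positives. Shrinking the reaction while keeping 5 µL of RNA can worsen inhibition.

If you can validate only one change before November, make it the selective dilution. Freeze a spare RNA aliquot at extraction, and if turnaround is tight, run both dilutions upfront only for sites that regularly fail.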